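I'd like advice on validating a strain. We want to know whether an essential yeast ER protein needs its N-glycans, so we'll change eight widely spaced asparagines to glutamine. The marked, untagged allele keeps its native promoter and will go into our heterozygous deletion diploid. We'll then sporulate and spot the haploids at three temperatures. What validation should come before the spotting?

The usual concern is that overexpression could hide a defect, but you are using the native promoter at the native locus.

I'd look instead at the fact that several distant edits must all persist in a cell that still has the unedited sequence. Some can vanish while the selected marker stays, probably because the cell repairs or recombines them against that sequence.

In your diploid, the functional homolog could restore an asparagine or two. The protein might then keep just the glycan it needs, and healthy spots would persuade you that it needs none.

Even an allele that replaces the deletion and passes junction PCR can be incomplete. Validate by amplifying and sequencing the whole gene from haploids of several independent transformants. Inspect all eight sites, particularly those remote from the marker, and watch for mixed peaks suggesting an extra wild-type copy. If you can't recover all eight together, use a centromeric plasmid to carry the full allele in the deletion haploid. Confirm that sequence too, and spot it beside wild type on the same vector.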